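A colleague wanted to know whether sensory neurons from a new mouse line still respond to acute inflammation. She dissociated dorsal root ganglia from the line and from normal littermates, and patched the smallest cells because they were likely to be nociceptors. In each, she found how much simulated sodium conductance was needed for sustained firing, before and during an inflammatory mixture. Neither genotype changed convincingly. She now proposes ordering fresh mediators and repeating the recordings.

Change the cells before blaming the reagents. Small neurons tend to sit close to repetitive firing already, so their threshold has little room to drop even when mediators work. Medium–large neurons start higher and finish at a similar level, typically losing around half their threshold. Without a clear shift in littermates, she cannot detect its loss in the new line.

She should pilot larger littermate neurons that fire transiently and can be converted. A diameter above 30 µm is a starting point, but the evidence is thin and cutoffs vary by species, so she should plot baseline threshold against size.

In each condition, she should reset to −65 mV and raise the conductance until a two-second step at the freshly determined rheobase gives more than three spikes. After dividing by capacitance, she should subtract the mediator value from baseline, keeping cells that reach zero, and compare these differences between genotypes, adjusting for baseline. If the altered gene acts only in small neurons, she needs many more of those or another readout.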